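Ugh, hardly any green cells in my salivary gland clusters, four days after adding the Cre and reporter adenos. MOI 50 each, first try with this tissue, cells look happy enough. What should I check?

My first bet is poor delivery, since adenovirus mostly reaches the outside of clusters and each cell needs both viruses. Try plain CMV-GFP adeno at MOI 50 and 200, put your Cre and reporter pair on HeLa alongside, and read at 48 hours.

If CMV-GFP is sparse or only on the rim, infect smaller, freshly dissociated clusters in minimal volume for two to four hours, then top up. Failing that, infect single cells and reaggregate. Check that your MOI used infectious units, since particle counts run 10 to 100 times higher.

Dark HeLa point to a bad stock, provided Cre has a ubiquitous promoter. If it's tissue-specific, use CMV-Cre for that test and on the clusters too. Acinar promoters fade quickly in culture, so infect on isolation day.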